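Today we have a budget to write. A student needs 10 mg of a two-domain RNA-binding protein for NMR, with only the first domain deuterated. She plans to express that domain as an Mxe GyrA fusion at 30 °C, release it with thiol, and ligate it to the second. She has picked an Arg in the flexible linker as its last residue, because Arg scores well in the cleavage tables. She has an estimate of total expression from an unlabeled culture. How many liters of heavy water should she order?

We can't tell her until we know how much fusion survives to harvest. Arg, like Lys and Gln, can let the junction hydrolyze in the bacteria, and the released domain cannot ligate. She could lose nearly half, which would almost double her bill.

So I would first move the junction to a linker Gly. Despite its poor reputation, Gly tends to lose under a tenth and still gives plenty of thioester. Labs disagree on this, so she should test it beside the Arg construct, unlabeled, for six hours at 25 °C.

On a thiol-free gel, she divides the fusion and free intein intensities by their respective masses. The fusion's share of that sum is the intact fraction. Next she cleaves on chitin with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature, and ligates near 1 mM.

Now multiply the moles expressed per liter by the fractions intact, thiolyzed and ligated. Divide the moles she needs by that number, and you have liters. Add a margin for purification and for weaker expression in heavy water.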